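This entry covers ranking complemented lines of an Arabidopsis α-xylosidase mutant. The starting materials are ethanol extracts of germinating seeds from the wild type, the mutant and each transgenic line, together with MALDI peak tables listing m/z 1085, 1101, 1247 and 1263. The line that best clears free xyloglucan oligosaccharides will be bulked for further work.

1. Do not rank lines by summing each pair as sodium and potassium adducts. Germinating mutant seeds can hold substantial oxidized oligosaccharide, whose sodium adduct overlaps the unmodified potassium adduct. Summing could hide which compound a line still accumulates.

2. Reanalyze the extracts by high-resolution negative-mode LC-MS/MS, because deprotonation removes the metal ambiguity.

3. Extract traces at 1061.341 and 1223.394 for the unmodified sugars, and at 1077.336 and 1239.389 for their partners 15.995 Da higher. This step matters most, since a line can look rescued if only unmodified masses are searched.

4. Fragment the heavier ions. A cross-ring loss of 136 Da in place of 120 Da locates the extra oxygen at the reducing end. Without usable fragments, the identity remains tentative.

5. Process an unmodified standard alongside fresh seeds, so that oxidation from handling is not attributed to genotype.

6. Integrate each form separately against sucrose, provided sucrose is stable across lines. Compare like with like, because oxidized sugars may ionize better and molar totals require standards.

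7. Choose a line in which both forms approach wild-type levels, since persistence of either suggests incomplete rescue.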